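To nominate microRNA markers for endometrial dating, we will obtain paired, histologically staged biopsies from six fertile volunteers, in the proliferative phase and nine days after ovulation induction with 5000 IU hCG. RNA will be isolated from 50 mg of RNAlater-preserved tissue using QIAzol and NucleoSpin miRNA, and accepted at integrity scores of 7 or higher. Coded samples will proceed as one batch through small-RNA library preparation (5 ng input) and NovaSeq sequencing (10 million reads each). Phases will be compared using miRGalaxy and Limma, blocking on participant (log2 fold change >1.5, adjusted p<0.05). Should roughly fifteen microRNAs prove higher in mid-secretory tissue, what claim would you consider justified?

I first ask whether handling could manufacture a phase difference. RNAlater adds salt, which the column washes remove. Phenol extraction can lose low-GC microRNAs when scant RNA is precipitated, but 50 mg of tissue with column recovery makes that unlikely. Ligation, PCR and read mapping favor certain sequences, yet each microRNA is compared with itself in one batch, so those biases largely cancel. They would need to differ about 2.8-fold by phase across women, which I find implausible except near the detection limit.

What else reaches the tissue? The hCG can act on endometrium as well as trigger ovulation, although I expect progesterone to dominate nine days later. The biopsy also captures changing proportions of glands, stroma and immune cells. That could explain some hits, but those changes are part of what dating measures.

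I would claim that these roughly fifteen microRNAs are relatively more abundant in mid-secretory than in proliferative endometrium from fertile women in hCG-timed cycles, and are justified candidate dating markers. Whether they resolve individual days, behave identically in untriggered cycles or predict receptivity would need independent samples designed for those questions.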